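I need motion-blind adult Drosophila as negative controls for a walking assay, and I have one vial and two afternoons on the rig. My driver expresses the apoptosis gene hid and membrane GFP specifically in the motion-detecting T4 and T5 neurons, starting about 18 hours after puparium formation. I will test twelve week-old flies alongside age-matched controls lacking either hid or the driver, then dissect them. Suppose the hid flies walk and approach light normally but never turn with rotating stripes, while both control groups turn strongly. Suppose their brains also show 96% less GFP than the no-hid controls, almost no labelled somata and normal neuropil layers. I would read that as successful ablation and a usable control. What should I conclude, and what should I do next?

The flies have to fail at seeing motion while remaining able to walk and see light. Genetic ablation achieves this when the driver is specific, the cells are susceptible, and death occurs before testing without wrecking the surrounding tissue.

Timing is the first possible weakness. Expression begins during pupal development, so losing T4 and T5 could disturb their neighbours. However, the neuropil layers are normal and the flies approach light, which argues against broad damage. Subtle rewiring remains possible, but it would matter for assigning a function to these neurons, and much less for supplying a motion-blind control. More than a week of expression also leaves ample time for death and clearance.

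The marker is the next question, because GFP depends on the same driver as hid, and a dark cell need not be a dead one. A second UAS transgene might dilute the driver's activity, but that is a poor explanation for a 96% loss, nearly absent somata and an abolished behaviour together. Living cells that had shut down expression cannot be strictly excluded, although death is much the simpler reading with a known apoptosis gene. Such cells would leave the measured behavioural defect just as useful.

The remaining GFP could represent survivors able to support some motion vision. Yet the flies never turn with stripes that drive strong turning in both control groups, so any survivors are insufficient under these conditions. Those controls also rule out a faulty stimulus and argue against an effect of either transgene alone. General sickness or weakness fits badly with normal walking and light approach. Twelve flies are enough for a difference this complete, and dissecting them afterwards ties the anatomy to the animals actually tested.

None of these alternatives threatens the intended use. The supposed results would support successful ablation with high confidence and directly establish a usable negative control for this stimulus. The next step is to proceed with the walking assay on the second afternoon, using the remaining flies of the same genotype, with nothing added.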